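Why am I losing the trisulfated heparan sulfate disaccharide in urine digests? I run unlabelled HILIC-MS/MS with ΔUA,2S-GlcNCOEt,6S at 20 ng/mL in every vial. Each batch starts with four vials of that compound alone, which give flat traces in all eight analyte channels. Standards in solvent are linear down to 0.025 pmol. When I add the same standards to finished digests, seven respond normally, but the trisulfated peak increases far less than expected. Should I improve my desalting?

This pattern usually arises when salts or other sample components elute with an analyte and suppress its ionisation or spread its signal among adducts. An internal standard eluting elsewhere cannot fully correct that loss.

At low amounts, it is worth remembering that a fixed spike of an analogue can put background into its nearest relative's channel, here ΔUA,2S-GlcNAc,6S, and make that the limiting analyte. Your opening vials contain the working spike and show nothing in any analyte channel, so that cause is absent. Go ahead with the cleanup, in this order.

1. Measure the loss. Prepare a finished digest, the same digest with added standards, and those standards in solvent. Match final volumes, solvent composition and internal standard concentration.

2. Calculate the matrix factor for each analyte as (area in fortified digest − area in unfortified digest)/area in solvent standard. A value well below one means the matrix is reducing the response.

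3. Inspect full scans at the trisulfated disaccharide's retention time. Stronger sodium or potassium adducts in the digest point towards salt. If desulfated ions are prominent, try gentler source settings too.

4. Desalt the intact chains more thoroughly before digestion, for example by repeated water washes on a suitable centrifugal filter. Use a volatile digestion buffer with only the calcium the enzymes need.

5. Repeat the matrix factor measurement. If it remains low, inject less digest or adjust the gradient to move the peak away from the interference.

6. Carry a known amount of heparan sulfate through the new cleanup and compare it with an equal portion digested directly. This reveals losses through the membrane or by adsorption.

7. Calibrate in a matching matrix, or by standard addition, and confirm the lowest reportable amount with replicates.

Keep your present internal standard and concentration. Look at those opening vials again whenever the lot, spike or instrument changes.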